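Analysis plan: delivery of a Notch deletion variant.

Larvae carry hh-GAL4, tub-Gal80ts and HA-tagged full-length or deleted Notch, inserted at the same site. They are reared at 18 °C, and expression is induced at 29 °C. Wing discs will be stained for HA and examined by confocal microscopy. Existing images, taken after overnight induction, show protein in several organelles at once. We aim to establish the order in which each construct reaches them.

Induction will stop at two hours, when we will search posterior cells at high magnification with full-height stacks. Although a blank disc might be expected so early, isolated cells can already contain new Notch in perinuclear endoplasmic reticulum puncta. Longer induction mixes old protein with new and merges labelled cells.

Calnexin will confirm this starting point, and anterior tissue will define background. Siblings returned to 18 °C will be fixed one, two and four hours later. Because the timing has little supporting evidence, we will shorten induction if cells merge and lengthen it if none appear.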